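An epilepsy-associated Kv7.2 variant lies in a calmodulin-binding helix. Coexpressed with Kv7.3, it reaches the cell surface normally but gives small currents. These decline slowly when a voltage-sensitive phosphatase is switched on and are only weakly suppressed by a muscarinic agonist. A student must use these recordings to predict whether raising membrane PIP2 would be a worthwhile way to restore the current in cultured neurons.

**Can she assume the variant is already saturated with PIP2?**

No. A channel can withstand both kinds of depletion yet require more PIP2, possibly because lipid exchange is slow.

**Which experiment should decide?**

She should measure current density at +40 mV with and without the PIP2-producing enzyme PIP5K, in variant and matched wild-type channels. A larger fold increase that closes the gap supports trying PIP2 elevation. Partial rescue leaves the cause open.

**What does the slow decline then tell her?**

Like recovery time, it describes kinetics. Treating it as affinity could make her discard a useful strategy.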